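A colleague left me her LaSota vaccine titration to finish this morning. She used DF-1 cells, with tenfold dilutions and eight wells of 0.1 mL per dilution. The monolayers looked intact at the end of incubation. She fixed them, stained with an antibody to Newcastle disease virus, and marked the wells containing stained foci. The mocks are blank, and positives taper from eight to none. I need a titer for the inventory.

Most people would put these counts straight into the endpoint formula, and that is right here. I would worry if she had scored cell damage, because infected DF-1 can look normal, and I would then use Vero in VP-SFM. But she scored antibody staining, which reveals infection in intact monolayers.

I will take x as the log10 reciprocal of the last fully positive dilution and S as the summed positive fractions from there onward, inclusive. For her layout, log10(TCID50/mL) = x + S + 0.5. I will record it as an immunostaining titer on DF-1.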